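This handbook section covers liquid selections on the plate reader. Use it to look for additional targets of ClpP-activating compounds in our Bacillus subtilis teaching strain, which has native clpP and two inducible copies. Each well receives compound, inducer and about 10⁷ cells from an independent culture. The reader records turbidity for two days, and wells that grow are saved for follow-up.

1. Calculate mutants per well as cells times the single-copy frequency. At 10⁻⁶, expect ten, so nearly every well may grow. Missense subunits that misassemble can inactivate wild-type partners despite extra copies.
2. Blot parent and engineered cells with and without inducer, both drugged and undrugged, because drug-induced native ClpP can dominate the supply.
3. Sequence each locus in purified isolates, because high resistance suggests the strongest copy mutated and intermediate resistance a weaker one.
4. Pilot both strains at several inocula before scaling up, because supporting evidence is limited. Rethink the design if frequencies match.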